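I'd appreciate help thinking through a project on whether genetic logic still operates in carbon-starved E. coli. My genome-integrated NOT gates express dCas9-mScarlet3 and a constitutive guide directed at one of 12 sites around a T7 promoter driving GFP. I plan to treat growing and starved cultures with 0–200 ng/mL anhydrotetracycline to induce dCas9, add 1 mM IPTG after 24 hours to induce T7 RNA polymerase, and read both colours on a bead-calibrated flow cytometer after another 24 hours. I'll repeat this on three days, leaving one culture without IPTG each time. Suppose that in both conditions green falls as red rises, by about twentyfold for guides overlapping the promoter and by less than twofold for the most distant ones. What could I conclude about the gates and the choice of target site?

Green falling as red rises is also what you would see if making a large dCas9 fusion simply took ribosomes and energy away from GFP, and starved cells have little of either to spare. Your distant guides show how large that effect can be. Those strains make the same fusion under the same induction, so at comparable red fluorescence they carry essentially the same burden, yet their GFP falls by less than twofold. Even if all of that drop were due to burden, the promoter-overlapping guides would still give roughly tenfold or more repression beyond it. Competition for resources cannot explain such a strong dependence on where the guide binds.

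You could therefore conclude that the gates work as NOT gates through targeted repression in both growing and carbon-starved cells. The starved cells retain enough expression capacity to make dCas9, respond to IPTG a day later and produce GFP where the promoter is left free. Because you induce dCas9 before T7 RNA polymerase, the low output reflects blocked GFP production and does not rely on growth diluting existing protein.

Target position is a major determinant of gate strength, and the same design rule applies in both states. Choose guides overlapping the T7 promoter, where bound dCas9 can obstruct polymerase binding and initiation, for a dynamic range of about twentyfold. The most distant sites repress too weakly to make useful switches.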